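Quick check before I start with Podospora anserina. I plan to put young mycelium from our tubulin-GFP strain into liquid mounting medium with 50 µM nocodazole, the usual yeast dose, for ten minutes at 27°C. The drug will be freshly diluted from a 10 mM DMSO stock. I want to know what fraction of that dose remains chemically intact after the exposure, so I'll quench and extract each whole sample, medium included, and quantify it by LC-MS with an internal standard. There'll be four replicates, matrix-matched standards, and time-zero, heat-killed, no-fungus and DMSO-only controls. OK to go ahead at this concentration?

Your nocodazole starts in DMSO and is diluted two hundredfold, leaving 0.5% solvent around the mycelium. It is poorly soluble in water, so at 50 µM some could precipitate during mixing or settle onto a surface. That would matter if you sampled only the supernatant or needed to know the free concentration. You are extracting the whole sample, though, and a precipitated molecule is still intact and can redissolve in the extraction solvent. Any consistent loss to the vessel should also appear in the no-fungus control.

Over the next ten minutes, a molecule may stay in the medium, lodge in the wall, enter a hypha, bind tubulin or be pumped back out. All of those places end up in your extract, and tubulin binding is noncovalent, so it should let go when the protein denatures. If the fungus chemically modifies it, the parent signal falls, which is exactly what you want to measure.

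A yeast dose might not depolymerize Podospora microtubules, and the GFP tag might alter their sensitivity. Your endpoint does not depend on their disassembly, however. Even if the drug does slow growth, ten minutes is unlikely to destroy the mycelium, and its response is part of the exposure you have chosen. It is also possible that little drug is transformed so quickly, or that an enzyme is saturated at this dose. A result near 100% would still answer your question for 50 µM and ten minutes, within the precision of the four replicates.

After that come the quench and the wait for injection. The time-zero samples go through the same processing and provide the reference for recovery, while the internal standard and matrix-matched standards address handling losses and ion suppression. Heat-killed and no-fungus samples help separate the activity of living cells from sorption and spontaneous breakdown, and DMSO-only samples reveal interfering peaks. I don't see a step at which intact drug is likely to be mistaken for degraded drug without your controls showing it.

Yes, go ahead at 50 µM as planned.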